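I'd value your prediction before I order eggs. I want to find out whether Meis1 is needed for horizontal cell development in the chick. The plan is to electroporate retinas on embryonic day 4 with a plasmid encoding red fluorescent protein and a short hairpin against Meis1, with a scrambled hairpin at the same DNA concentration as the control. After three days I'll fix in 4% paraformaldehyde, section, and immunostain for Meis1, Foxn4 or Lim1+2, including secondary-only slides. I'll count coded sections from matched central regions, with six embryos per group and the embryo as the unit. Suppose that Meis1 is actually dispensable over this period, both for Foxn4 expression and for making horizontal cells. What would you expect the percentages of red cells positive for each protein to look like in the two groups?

Let's start with what a red cell represents. It received the plasmid on day 4, or descends from a cell that did, and we are scoring it on day 7. The hairpin should deplete Meis1 whether or not anything downstream needs it, and three days is normally enough for a useful drop. Some cells will stay positive because plasmid dose varies, and an antibody that also recognises Meis2 would understate the knockdown, so we should check its specificity.

Next, could we see fewer horizontal cells even though Meis1 is dispensable for making them? Our readout is a fraction, so the other red cells matter too. Meis proteins support early retinal progenitor proliferation, and knockdown could shrink clones or shift the balance of cycling and differentiated cells. To double a marker's percentage through the denominator alone, though, we would have to lose half the red population while sparing the marked cells. With partial knockdown starting on day 4 and Meis2 untargeted, a small shift is more plausible.

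We should also ask whether the hairpin itself could harm cells. The scrambled control matches electroporation, DNA load and general hairpin burden. It cannot match sequence-specific off-target effects, but nothing here gives us reason to predict one that selectively alters these markers.

So we expect the percentage of red cells positive for Meis1 to be clearly lower with the Meis1 hairpin, while the Foxn4 and Lim1+2 percentages should be about the same in both groups. As rough guesses, Meis1 positivity might fall by half or more, Foxn4 should mark a subset of red cells in each group, and Lim1+2 a small minority, perhaps a few to ten percent. We should count across the full retinal thickness, since horizontal cells are still migrating on day 7, and remember that Lim1+2 reports only the Lim1-positive subtype.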